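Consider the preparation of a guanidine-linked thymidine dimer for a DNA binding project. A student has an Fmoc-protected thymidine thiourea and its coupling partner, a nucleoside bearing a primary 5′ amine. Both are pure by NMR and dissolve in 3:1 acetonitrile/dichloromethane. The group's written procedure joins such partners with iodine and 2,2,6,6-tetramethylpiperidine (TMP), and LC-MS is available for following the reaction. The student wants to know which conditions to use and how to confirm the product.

The usual approach uses iodine and TMP to turn the thiourea into a carbodiimide, and its flaw is that TMP, a secondary amine, can attack that intermediate despite its bulk. This matters when the intended partner is also secondary, such as a morpholino NH. TMP adducts then become the major side products, and the remedy is a large excess of the tertiary base N-ethylmorpholine in place of TMP.

Here, however, the partner is a primary amine. It captures the carbodiimide readily, and the TMP procedure is established for exactly this case. The student should follow it as written, keeping both base and solvent.

Couple the partners with the prescribed amounts of iodine and TMP, and sample until the thiourea is consumed. Because consumption alone does not prove coupling, confirm a neutral mass equal to the sum of the two partners minus 33.99 Da. A species 15.98 Da below the thiourea is the urea formed by water, while a loss of 222.07 Da indicates Fmoc removal. Then work up and purify as usual.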